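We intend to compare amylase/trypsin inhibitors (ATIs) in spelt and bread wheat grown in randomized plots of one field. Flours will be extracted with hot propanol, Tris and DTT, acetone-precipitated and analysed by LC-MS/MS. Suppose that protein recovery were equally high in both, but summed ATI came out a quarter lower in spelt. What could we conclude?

Growing conditions are the obvious objection, but the shared, randomized field deals with that.

The subtler issue is that totals are being compared after a separation. Components that stray from the collected fraction vanish from the sum, penalizing whichever sample has most of them. A partly digested membrane complex, for example, can sediment normally while a strongly labelled piece lags behind uncounted.

High protein recovery is as weak an assurance as that normal sedimentation, since ATIs contribute little mass. Spelt might simply hold more of the types that this method misses, and be wrongly promoted as low in ATI.

We could conclude only that less was recovered. In wheat, the propanol workflow can underperform bicarbonate for 0.19, 0.53 and WASI, possibly through poorer solubilisation. That is not a universal finding, and spelt needs its own check. Give replicate 50 mg portions of both flours two half-hour extractions at room temperature in 0.5 mL of 50 mM ammonium bicarbonate, then pool, dry and digest. Compare individual ATIs across methods. A real difference should persist under both.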